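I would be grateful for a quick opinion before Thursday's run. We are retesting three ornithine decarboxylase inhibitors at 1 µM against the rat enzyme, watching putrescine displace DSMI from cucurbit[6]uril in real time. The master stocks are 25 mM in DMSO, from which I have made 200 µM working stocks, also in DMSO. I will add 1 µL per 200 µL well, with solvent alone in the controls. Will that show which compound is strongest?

Change the working stocks first. Yours give 0.5% DMSO, which itself displaces DSMI and costs about nine tenths of the signal, leaving little to measure in samples or controls. Aim for 0.005% or less. Dilute each master stock 1,250-fold in buffer to 20 µM, check that it stays dissolved, and use 10 µL per 200 µL well. That delivers 1 µM with 0.004% DMSO, which your controls should match. The limit is only loosely established, so confirm that enzyme-free vehicle wells resemble solvent-free wells in brightness and response to putrescine.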